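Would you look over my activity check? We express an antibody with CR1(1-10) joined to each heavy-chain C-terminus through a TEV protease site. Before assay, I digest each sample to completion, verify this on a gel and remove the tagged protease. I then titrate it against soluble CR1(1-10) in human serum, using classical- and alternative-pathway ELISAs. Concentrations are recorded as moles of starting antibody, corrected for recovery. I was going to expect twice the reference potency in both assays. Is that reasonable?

It is, and you can proceed as planned. Counting units becomes misleading when two CR1(1-10) fragments remain tethered during the assay. Such a fusion can be about 6 to 12 times as potent as the monomer in the alternative pathway, probably through bivalent binding to clustered C3b, while staying near twofold in the classical pathway.

Your samples are fully digested before they meet serum. Each starting antibody therefore supplies two free monomers, and the binding of one cannot hold the other near a neighboring C3b. The leftover antibody should not inhibit by itself.

Put the digest and reference on the same plate, use the same serum dilution and cover both plateaus. Divide the reference IC50 by the digest IC50, expressed in moles of starting antibody. Expect about two in each pathway, which is about one per released fragment. Set the tolerance around that value from your replicate precision. If the ratios come out low, check concentration, recovery and inactivation as you normally would. Report the result as the activity of the released fragments.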